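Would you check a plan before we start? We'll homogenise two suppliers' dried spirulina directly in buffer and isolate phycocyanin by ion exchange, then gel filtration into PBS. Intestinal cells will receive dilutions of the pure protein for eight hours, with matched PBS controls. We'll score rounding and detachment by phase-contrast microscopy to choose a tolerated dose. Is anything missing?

The obvious concern with a blue protein is interference in colorimetric assays, but you are judging cell shape.

I paused longer over raw materials from two sources going straight into a homogeniser. Each producer leaves its own impurities, and if they reach the assay, their effects are mistaken for those of the intended ingredient. In crude extracts of dried algae, washable material, possibly salts from the growth medium, dissolves into the lysate and can greatly exaggerate toxicity. That is why biomass for such extracts is washed in isotonic medium before it is broken.

The residue has to reach the cells, however, and yours is left behind on the columns. Gel filtration separates protein from salts and other small solutes, and delivers it in the same PBS as your controls. Washing the powder would add nothing here, so homogenise directly and run the titration as written.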